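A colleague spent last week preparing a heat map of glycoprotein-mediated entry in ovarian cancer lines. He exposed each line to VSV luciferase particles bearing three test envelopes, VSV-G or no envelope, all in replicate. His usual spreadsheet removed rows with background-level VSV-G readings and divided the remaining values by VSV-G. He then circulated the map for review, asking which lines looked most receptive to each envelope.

Restore the deleted rows before interpreting this map. Resistance to VSV-G can be confined to its own entry route, so a discarded line could be among your most receptive. Inspect its test wells: a reproducible signal above the envelope-free background in any of them demonstrates a functioning core and earns the line its place. Rows without any signal remain unresolved.

Undo the division too, because it rewards poor VSV-G entry. Redraw each envelope, VSV-G included, relative to that same stock on a single susceptible reference line.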